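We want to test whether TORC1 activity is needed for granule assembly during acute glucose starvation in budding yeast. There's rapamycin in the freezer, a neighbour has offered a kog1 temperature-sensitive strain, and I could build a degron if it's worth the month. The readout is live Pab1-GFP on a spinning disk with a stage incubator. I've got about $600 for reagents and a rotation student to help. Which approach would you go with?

I'd use rapamycin. It acts within minutes, needs no temperature shift and leaves most of your budget intact. Glucose withdrawal itself rapidly lowers TORC1 activity, so you are really testing whether activity beforehand is needed for assembly.

Grow cells in synthetic complete medium at 30°C to OD600 0.4 to 0.6. Give them 200 ng/mL rapamycin or vehicle for 20 to 30 minutes, then wash each twice into warm medium with or without 2% glucose, keeping the drug or vehicle present. Image fresh fields at 0, 10, 20 and 30 minutes. Run three independent cultures on separate days, and have the student score 200 cells per condition blind. Add a five-minute pretreatment too, since an effect seen only after longer exposure may reflect altered gene expression.

Confirm that the freezer stock works in fed cells under those conditions. Loss of Rps6 phosphorylation on a western is convenient, and a phospho-S6 antibody known to recognise yeast is where I'd spend the money. Check that your strain isn't TOR1-1 or deleted for FPR1, as anchor-away backgrounds are. If you see an effect, a resistant TOR1-1 strain makes a good specificity control.

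Unchanged granules would show that rapamycin-sensitive activity is dispensable, but the drug doesn't block every TORC1 output. That is when I'd use the kog1 strain, with its matched parent shifted identically. It comes second because an hour at 37°C can itself suppress starvation granules, and you would need to introduce the reporter. Start with ten minutes in prewarmed 37°C medium, checking that the parent still responds as well as unshifted cells. That may not inactivate this allele, so confirm by western, and try an hour at 33°C if needed. An auxin degron on Kog1 is worth the month only if those approaches disagree or you need a strong negative result without heat.

If your underlying question is whether TORC1 must switch off for granules to form, you need the opposite experiment, using a hyperactive TOR1 allele and confirming that signalling persists during starvation.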